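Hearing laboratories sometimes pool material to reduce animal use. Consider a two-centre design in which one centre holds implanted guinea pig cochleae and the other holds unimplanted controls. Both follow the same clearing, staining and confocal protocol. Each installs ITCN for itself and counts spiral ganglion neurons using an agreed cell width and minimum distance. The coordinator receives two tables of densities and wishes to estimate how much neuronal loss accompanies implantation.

Before the tables are merged, each centre must establish which program it installed, because two share the name ITCN. The one distributed by UC Santa Barbara has an adjustable threshold and approximates manual counting at 0.1. The one on the official ImageJ website reportedly works only at 0.0 and gives about 1.6 times the manual count, probably by treating dim peaks as neurons. Agreed size settings leave this difference intact. If only the controls were counted at 0.0, unharmed implanted ears would appear to have lost over a third of their neurons.

The coordinator should ask for the source and threshold, treating a missing threshold field as 0.0. Ideally, all images are then counted at 0.1. Failing that, only the values obtained at 0.0 are converted:

density at 0.1 ≈ 0.63 × density at 0.0.

This conversion is thinly supported and suits whole-cochlea means, not single sections. Each centre can test it by dividing blind manual totals by automated totals for identical areas. Regional comparisons need a separate factor for each turn.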